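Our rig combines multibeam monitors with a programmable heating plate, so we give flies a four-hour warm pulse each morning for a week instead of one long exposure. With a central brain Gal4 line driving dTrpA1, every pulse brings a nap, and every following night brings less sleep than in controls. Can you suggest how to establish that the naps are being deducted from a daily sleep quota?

Most people would start by correlating nap length with night-time loss, but each pulse could activate both sleep-inducing brain cells and ventral nerve cord cells that reduce later sleep. Repeat your schedule with and without tsh-Gal80, including matched parental controls, and verify that GFP disappears from the cord but remains in your target. Calculate control-corrected changes from baseline for naps and nights separately, then test whether Gal80 alters each. Undiminished naps followed by normal nights would undercut your quota, whereas survival of both leaves it possible. Short pulses need this check because the existing evidence covers little beyond longer activation.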